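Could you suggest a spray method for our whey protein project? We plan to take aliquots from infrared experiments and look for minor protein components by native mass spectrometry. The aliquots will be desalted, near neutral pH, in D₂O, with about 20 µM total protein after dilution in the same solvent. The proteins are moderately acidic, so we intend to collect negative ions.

I'd start with the fact that one experiment's medium will become another's input. Ingredients that are harmless in the first can depress the response in the second, and the faintest signals go first. In antimicrobial screening, for instance, spent culture broth rich in lactic acid can wreck the spectrum of a fluorescent reporter. Nobody knows the mechanism, but real hits can be missed.

You will be carrying over D₂O, which can itself almost extinguish protein signals in negative-mode nanoelectrospray. Increased sodium attachment is the likely reason, although desalted samples suffer too. Extremely acidic protein can escape, but moderate acidity is no assurance. I therefore suspect that your preparations would look purer than they are.

To find out, prepare one in both H₂O and D₂O at equal concentration. Use the same emitter size, switch polarity without retuning, and repeat each measurement. A much steeper signal-to-noise drop in negative mode, with more adducts about 21/z to 22/z apart, would confirm the problem. In that case, move to emitters about 1 µm across, add ammonium acetate, and try around 100 V of in-source activation. Recovery is only partial, so verify any absence in H₂O.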